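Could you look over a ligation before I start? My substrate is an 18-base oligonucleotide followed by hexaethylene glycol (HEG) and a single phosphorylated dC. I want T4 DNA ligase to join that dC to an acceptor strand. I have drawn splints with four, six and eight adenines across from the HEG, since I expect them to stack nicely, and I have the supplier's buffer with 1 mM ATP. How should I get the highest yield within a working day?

Redesign the splint with two thymidines opposite the HEG, because the spacer matters most. The tether typically spans about 19 Å, and two bases match that. Your adenines would stack across roughly 26 Å or more, probably holding the junction out of reach. Thymidines can loop out, so at six bases they give tens of times more product, although eight are poor even with thymidines. The mechanism is inferred, and the guidance comes from one short junction, so check one and three thymidines too.

Combine 3.3 µM substrate, 4 µM ligase and 1.25 equivalents each of splint and acceptor at 20°C. Make up buffer with no more than 33 µM ATP, since higher levels strand the adenylated intermediate.

Sample over six hours and quantify substrate, product and adenylate on a denaturing gel. Adenylate runs about one nucleotide above substrate. If it accumulates, lower the ATP, check pairing or incubate longer. If substrate mostly remains unreacted, revisit the spacer. Include a splint mismatched at the dC, which should give roughly 100-fold less product.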